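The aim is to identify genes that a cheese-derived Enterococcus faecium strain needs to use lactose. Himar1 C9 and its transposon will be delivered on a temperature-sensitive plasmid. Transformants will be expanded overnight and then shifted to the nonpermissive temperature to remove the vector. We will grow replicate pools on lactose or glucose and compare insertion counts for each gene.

Enzyme choice would need revisiting if production required prolonged plasmid carriage, since C9 transformants of a Chlamydia strain die out over repeated selective passages. Our cells will undergo only a brief expansion on a temperature-sensitive vector, a workflow in which C9 produces dense E. faecium libraries. There is consequently no reason to begin with the less active E137K.

Reads will be mapped to TA sites, normalised for depth and compared by gene between sugars, controlling the false discovery rate at 5%. We will proceed with C9.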